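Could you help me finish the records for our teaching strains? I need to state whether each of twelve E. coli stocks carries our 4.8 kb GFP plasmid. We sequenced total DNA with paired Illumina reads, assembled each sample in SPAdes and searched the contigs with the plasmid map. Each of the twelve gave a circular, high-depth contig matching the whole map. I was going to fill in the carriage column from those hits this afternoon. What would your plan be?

Go ahead and record all twelve as carriers. A contig search becomes unreliable when it finds nothing, because SPAdes can discard a complete plasmid from both its contigs and its final graph although the reads contain it. A stock without a hit would therefore need its reads checked before being called negative. You have no such stock. Every assembly contains the full plasmid at high depth, so there is no missed carrier to look for. Enter each contig's name, length, identity and depth beside the call, and the records are finished.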